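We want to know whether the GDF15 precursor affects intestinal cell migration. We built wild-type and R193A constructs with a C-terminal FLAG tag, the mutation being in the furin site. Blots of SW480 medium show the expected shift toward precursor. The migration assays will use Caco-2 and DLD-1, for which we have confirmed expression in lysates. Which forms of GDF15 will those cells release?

Start with how a band arises. A secreted precursor meets the proteases its host makes, and it can be cut wherever one of them finds an accessible site. The mutation removes one site but leaves the rest of the chain available. Because lines differ in their proteases, resistance in SW480 need not carry over.

In reduced Caco-2 medium, expect R193A to give both precursor at about 35–40 kDa and mature-sized protein at about 12–15 kDa. The evidence for this escape is limited to immunoblots and does not predict DLD-1. The procedure follows from that reasoning.

1. Since another site could be used, scan the whole precursor, including the mature domain, for two arginines separated by two residues. Folding may hide such motifs. GDF15 has one at 209–212, whose role is untested.

2. Since gels report size, estimate each product at 0.11 kDa per residue, plus tags and glycans, and check that it keeps FLAG. The second motif would remove 16 residues, about 1.8 kDa, so its product could pass for normal mature protein.

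3. Since the host supplies the enzymes, compare empty vector, wild type and mutant in both Caco-2 and DLD-1, with SW480 alongside. This step matters most.

4. Since colorectal lysates show almost only precursor even with wild type, blot conditioned medium under reducing conditions.

5. Since expression and baseline cleavage vary, calculate mature signal / (mature signal + precursor signal) and compare mutant with wild type within each line. Precursor held in the matrix is missing from the denominator and inflates the fraction.

6. If mature protein persists, test convertase and metalloproteinase inhibitors separately. Locate the cut by identifying the product's N-terminus, or try a double mutant and confirm that it is secreted.

A migration effect can be assigned to precursor alone only where mature protein is negligible. Elsewhere, change the line or construct.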